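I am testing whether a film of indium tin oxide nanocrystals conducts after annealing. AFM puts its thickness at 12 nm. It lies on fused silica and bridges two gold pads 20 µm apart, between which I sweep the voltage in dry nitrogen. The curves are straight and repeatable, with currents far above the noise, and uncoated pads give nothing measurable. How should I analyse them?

Fit G = dI/dV near zero bias and report that the film conducts.

A thickness of 12 nm would matter if you pressed a tip onto it over a conductive substrate. There, leakage can imitate conduction at heights up to about 20 nm. That limit varies between labs, so check it with insulating and conducting reference particles if you ever measure that way.

Your current travels 20 µm sideways over an insulator, so no height cutoff applies. Show the uncoated pads as your blank, and note that G includes the contacts.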